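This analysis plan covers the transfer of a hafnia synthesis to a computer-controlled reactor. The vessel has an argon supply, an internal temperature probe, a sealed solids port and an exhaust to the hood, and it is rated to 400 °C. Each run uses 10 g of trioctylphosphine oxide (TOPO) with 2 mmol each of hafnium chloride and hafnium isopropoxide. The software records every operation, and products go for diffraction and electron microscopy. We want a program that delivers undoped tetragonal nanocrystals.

The usual program loads all reagents at the start and varies the final set point, but every such run takes the precursors through the same warm-up. Gradual heating to 340 °C gives monoclinic rods, apparently seeded along the way. The fastest ramp setting is no assured remedy, since the rate needed is unknown.

Our program will heat degassed TOPO alone. The dry precursor blend, prepared in a glovebox, will wait in a cool, sealed holder. Once the internal probe is steady at 340 or 390 °C, the port will release it all into the vigorously stirred, shielded vessel under argon flow. Both settings should give tetragonal dots, somewhat smaller at 390 °C. Runs will initially hold for two hours before cooling to about 80 °C for acetone washing.

We will group results by probe temperature at release. Because performance in this reactor is unverified, every run will receive diffraction and low-dose sizing of a few hundred particles. Aspect ratios of 2 or more, against an expected 1.3, will prompt checks for early release or cooling during addition.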